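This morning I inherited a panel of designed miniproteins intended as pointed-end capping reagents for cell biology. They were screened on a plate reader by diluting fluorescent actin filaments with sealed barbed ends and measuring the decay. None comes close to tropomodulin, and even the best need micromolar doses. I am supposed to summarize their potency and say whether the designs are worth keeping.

Before I throw anything out, I should ask what the screen rewarded. It picked out designs that hold terminal subunits on. One that merely gets in the way of arriving actin might look poor there yet stop growth at a hundredfold lower dose, enough to compete with tropomodulin. I only know of that behavior in one protein family, so these designs need their own test.

The new plate must reach down to low nanomolar, or I could miss the entire transition. Each well gets a design or tropomodulin, incubated with 0.8 µM F-actin seeds carrying 8 nM capping protein. Growth begins when I add 2 µM actin, 8% pyrene-labeled, in polymerization buffer.

With r as the initial slope relative to untreated seeds, I can fit r = 1 − A·c/(K + c) over dose c to obtain maximal inhibition A and apparent dissociation constant K. Promising designs then need checks for monomer binding, nucleation, and barbed-end effects.

I will keep potent growth blockers, noting that the original screen still applies to anyone wanting a stabilizer.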